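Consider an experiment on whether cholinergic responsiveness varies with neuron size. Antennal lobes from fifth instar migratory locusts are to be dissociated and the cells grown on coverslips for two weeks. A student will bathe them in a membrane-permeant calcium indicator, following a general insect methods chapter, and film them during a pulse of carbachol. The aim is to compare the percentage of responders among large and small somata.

Cultured migratory locust neurons yield little usable cytosolic signal with several common acetoxymethyl (AM) ester calcium dyes. A neuron may thus respond vigorously while its trace remains level. With a protocol taken from other insects, the student's percentages could reflect the performance of the indicator more than the physiology of either size class. Rapid compartmentalization and expulsion of dye is one untested explanation, alongside weak uptake and incomplete ester cleavage.

The choice of dye matters most. Cal-520 AM loads these neurons well and reveals clear responses to cholinergic agonists. Its standing comes from practical success, as opposed to a controlled comparison. The coverslips are first washed for 10 minutes in L15 medium containing 10 mM HEPES at pH 7.3. They then spend 90 minutes at 30 °C in the same medium with 8 µM Cal-520 AM.

After baseline, vehicle and carbachol have been recorded, each coverslip receives 5 µM calcimycin in calcium-containing medium. This ionophore raises calcium independently of receptors. Clear brightening establishes that the dye reports calcium, though not that it resolves small transients. A flat trace without such brightening cannot be interpreted.

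The recipe is established for fifth instar antennal lobe neurons cultured for seven days or more. A different dye or locust preparation requires matched samples containing the candidate dye, Cal-520 or nothing. After a normal session length, each receives vehicle, 10 µM carbachol and calcimycin. An acceptable dye is diffusely distributed and gives both responses well above vehicle and unloaded controls. The candidate is retained if it is acceptable and reveals about as many responders as Cal-520. Otherwise Cal-520 is used if acceptable. Failure of both calls for examining loading, cell health, reagents and optics.

For the present cultures, the student should load Cal-520 AM and calculate each percentage among the cells that respond to calcimycin.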